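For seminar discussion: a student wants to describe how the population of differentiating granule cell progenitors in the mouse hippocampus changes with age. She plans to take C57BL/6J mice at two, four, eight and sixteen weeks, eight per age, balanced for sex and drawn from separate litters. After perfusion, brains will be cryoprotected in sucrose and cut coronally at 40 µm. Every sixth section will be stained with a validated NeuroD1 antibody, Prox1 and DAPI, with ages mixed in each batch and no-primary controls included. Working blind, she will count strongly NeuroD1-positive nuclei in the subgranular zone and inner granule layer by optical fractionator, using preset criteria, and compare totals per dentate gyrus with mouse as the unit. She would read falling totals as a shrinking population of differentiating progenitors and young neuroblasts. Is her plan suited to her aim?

Let's start with what a strongly NeuroD1-positive nucleus represents. In the dentate lineage, expression rises as progenitors commit to becoming neurons, stays high in young neuroblasts and falls with maturation. Weaker expression can persist in older granule cells, which would trouble us if she counted every detectable nucleus. She instead uses preset criteria for strong staining, with Prox1 supporting granule lineage identity. Her interpretation also includes neuroblasts, so she is not assuming that every counted cell still divides.

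The youngest age deserves some thought. At two weeks, the subgranular zone is still consolidating, and some progenitors may remain in the hilus. Including the inner granule layer makes her less dependent on a sharp boundary. Any hilar cells she misses would lower the earliest total, tending to understate a decline rather than create one. Crowded nuclei at that age make counting harder, but optical sectioning with DAPI should resolve them.

Growth is another possible trap, because an expanding dentate gyrus could dilute a constant population. That would mislead us with densities, whereas the optical fractionator estimates total number. Frozen sections shrink in thickness, but the method accommodates this through measured section thickness. Every sixth section should give roughly ten or more levels through the structure, which is reasonable for this purpose. Mixing ages within staining batches also keeps batch differences from masquerading as an age effect.

Finally, fewer cells could reflect reduced production, poorer survival or faster passage through the NeuroD1 stage. Those alternatives would matter if she claimed a mechanism or a rate of neurogenesis. Each still leaves fewer cells at that stage at a given moment, which is what she wants to describe.

I would have her go ahead as planned, and I am fairly confident that the design suits her aim. The risk that growth, staining or mature neurons would create a false decline is low, so we could reasonably read falling totals as a shrinking population of differentiating progenitors and young neuroblasts.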